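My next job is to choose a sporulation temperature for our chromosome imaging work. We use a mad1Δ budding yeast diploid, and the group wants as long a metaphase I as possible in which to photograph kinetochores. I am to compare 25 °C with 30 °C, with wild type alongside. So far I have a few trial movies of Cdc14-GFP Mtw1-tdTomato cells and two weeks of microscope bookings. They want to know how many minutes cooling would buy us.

A quick answer based on Cdc14 would understate our imaging window and could even give it a negative length. In mad1Δ meiosis, Cdc14 frequently leaves the nucleolus before the kinetochores split. If cooling shifted that release, I could mistake the shift for a change in anaphase timing. Counting from prophase exit would add another error, because this mutant is slow to reach metaphase I, and those minutes are useless for our photographs.

The essential change is to end metaphase at bulk cohesin loss. I will proceed as follows.

1. I will make both genotypes with Rec8-GFP and Mtw1-tdTomato, keeping Cdc14-GFP in separate strains.
2. I will take pilot movies of each genotype at each temperature and confirm that the Rec8 drop accompanies poleward separation. Then I will settle on one intensity rule.
3. I will start filming in prophase and call t0 when the scattered kinetochores regroup. Starting at spindle formation could miss the early delay.
4. I will call t1 when that group becomes two.
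5. I will call t2 at the first frame of sudden, lasting loss of most Rec8. The pericentromeric pool stays until meiosis II, so I cannot wait for a dark nucleus.
6. I will tabulate t1 − t0, t2 − t1 and t2 − t0. The gain from cooling is the mutant's median t2 − t1 at 25 °C minus its median at 30 °C.
7. In the Cdc14 movies, I will plot release time minus splitting time for each cell. Negative values stay in, since dropping them would remove the affected mutants.

If the Rec8 tag proves unusable in our working strain, I can score the start of sustained spindle elongation, validated against Rec8 in a companion strain because attachment defects might change spindle length.

I do not know whether temperature affects the reversed order, and its mechanism is unresolved. My Cdc14 plots will show how common it is under our conditions.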